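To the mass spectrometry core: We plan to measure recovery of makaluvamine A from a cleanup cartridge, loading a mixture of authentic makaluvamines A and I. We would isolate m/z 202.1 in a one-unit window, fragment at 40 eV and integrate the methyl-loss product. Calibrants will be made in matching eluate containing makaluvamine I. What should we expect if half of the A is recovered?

Reply: Ion suppression is the customary concern, but your matched calibrants allow for it.

More interesting is that your signal is manufactured by an energetic step, which can give misleading products whenever something else in the sample is susceptible. Restoring metals to the enzyme SOD1, for instance, can also oxidize its cysteines. Here, methyl-free makaluvamine I can shed •CH₃ just as N-methylated A does, apparently by rearranging, so that loss cannot establish N-methylation.

To inflate your recovery, however, I would have to reach the collision cell while you measure A. Its precursor is at 188.08, fourteen units below your selected mass, so the quadrupole rejects it. Both structures are already known, too. Expect about half the full-recovery area within the linear range, and quantify from 202.1 → 187.1 as planned.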